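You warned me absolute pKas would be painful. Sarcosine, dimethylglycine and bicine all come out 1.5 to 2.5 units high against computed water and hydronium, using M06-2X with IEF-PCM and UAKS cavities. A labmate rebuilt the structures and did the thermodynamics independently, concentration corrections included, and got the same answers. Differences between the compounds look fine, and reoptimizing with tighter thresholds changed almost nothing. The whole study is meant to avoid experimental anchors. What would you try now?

I would switch to D-PCM with explicit escaped-charge compensation first. Density leaks outside the cavity, especially for anions and zwitterions, and PCM variants handle this differently. IEF-PCM with UAKS can leave amino acids about two units (2.7 kcal/mol) high.

Keep your geometries and thermal corrections, and run Gaussian 09 single points on everything, including water and hydronium, with M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read). In the PCM section, put Radii=UAKS, Alpha=1.2, Surface=SES and ICOMP=4. Confirm the output shows the compensation, since the benefit depends on it. Larger bases tend to raise the values again. The gain is uncertain for N-substituted glycines, so try sarcosine first.

If the offset survives, suspect undersolvated hydronium. Compute it with three explicit waters against a neutral four-water cluster, both in the continuum, then enlarge them to check convergence. Sample several arrangements and treat low frequencies quasi-harmonically. Your solute calculations can all be reused. The water concentration term, separate from the 1 atm to 1 M correction, now uses 55.3/n M for n waters.

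Next, suspect unbalanced solvation of the ammonium and carboxylate groups. Test sarcosine with three or four explicit waters in each protonation state. A gas-phase proton affinity comparison with G4 or CBS-QB3 will isolate any error from the functional.

Fix the protocol before testing it on fresh compounds, since choosing whichever version matches experiment is itself a form of anchoring. Errors of one to two units may well remain. In that case, I would report the absolute values with their offset and base the conclusions on the differences, which need no experimental input.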